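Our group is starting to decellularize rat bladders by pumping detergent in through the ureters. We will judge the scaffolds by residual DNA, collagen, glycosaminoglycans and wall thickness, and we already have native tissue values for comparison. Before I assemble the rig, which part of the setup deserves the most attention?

The outlet matters most. Slice off the apex so that detergent enters by both ureters and escapes without backpressure. If the organ swells or holds fluid, clear or enlarge that opening. Letting an intact bladder fill and drain through its urethra seems as though it should improve penetration, yet it leaves around two to three times more DNA, thins the wall and strips much of the collagen and glycosaminoglycan. Free drainage largely preserves them. The evidence is limited, so check a first batch against your native values.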